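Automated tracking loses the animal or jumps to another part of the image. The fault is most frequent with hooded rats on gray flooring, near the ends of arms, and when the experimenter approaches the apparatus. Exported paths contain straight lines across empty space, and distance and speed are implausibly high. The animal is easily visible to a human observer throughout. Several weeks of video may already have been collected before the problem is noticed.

This is usually a contrast problem, and the existing videos can probably be rescued. A hooded rat is partly darker and partly lighter than gray flooring, so a single threshold detects only a fragment of it. In dim arm ends that fragment shrinks, and the tracker jumps to a shadow or sleeve. The straight lines are those jumps or interpolated gaps.

Replay a bad clip with the detection overlay on to see what is being selected. Mask everything outside the maze, leaving a margin for rearing, and use background subtraction that accepts both lighter and darker pixels. A median of frames across the session can replace a missing empty background. Set body size limits, merge neighboring fragments and favor the object nearest the last position.

Retrack all sessions with the same rules. Reject speeds above about 2 m/s, interpolate only gaps under about half a second, and check several videos against blind manual scoring. Smoothing the old exports will not restore the missing paths. If errors persist, train DeepLabCut or SLEAP on about 200 frames, including the troublesome ones. Choices and latencies can also be scored by hand.

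For future recordings, light the arm ends evenly, lock exposure and focus, and keep the experimenter out of view. A matte black floor makes the white body an easy target. Inspect the paths on each testing day.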